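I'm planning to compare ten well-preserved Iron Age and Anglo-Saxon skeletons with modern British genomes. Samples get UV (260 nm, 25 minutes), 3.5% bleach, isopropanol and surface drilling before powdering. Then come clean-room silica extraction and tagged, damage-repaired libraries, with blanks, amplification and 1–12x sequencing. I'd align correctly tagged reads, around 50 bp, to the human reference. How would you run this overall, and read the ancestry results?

The first thing I notice is the damage repair. It improves genotypes, but it also erases much of the C-to-T signal that marks a read as ancient. That makes me think about excavators and curators, whose DNA would pick up your tags, align perfectly well, escape the blanks and pull the genomes towards modern Britons.

How much could there be, though? Handling DNA lies mostly on the surface, which you are irradiating, bleaching and drilling away. Whatever survives has to compete with the plentiful endogenous DNA of well-preserved material, and reads around 50 bp fit that source. As a rough guide, 1% contamination would move an ancestry proportion by about a percentage point or less, well within your likely uncertainty. Distorting the comparison would take a substantial share of the human reads, which is unlikely after this preparation. The routine mitochondrial and male X-chromosome estimates will put a number on it, so I'd go ahead as planned.

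I'd sample petrous bone or tooth roots, screen libraries shallowly, and sequence the most complex ones deeply. Then merge read pairs, trim adapters, align with settings suited to short reads, remove duplicates and filter at a mapping quality of about 30. With 1–12x coverage, draw one random allele per site or use genotype likelihoods, so that depth doesn't drive the differences. Check sex and relatedness, and radiocarbon date the skeletons.

For ancestry, project the ancient individuals onto modern European principal components, then test affinities with f4 statistics. These populations are close, so rare-variant sharing will add useful resolution. If the Anglo-Saxon individuals lean towards Dutch and Danish people relative to the Iron Age group, read that as continental immigration. Modern Britons falling between the two would support a mixture of both, with proportions reported alongside block-jackknife errors.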